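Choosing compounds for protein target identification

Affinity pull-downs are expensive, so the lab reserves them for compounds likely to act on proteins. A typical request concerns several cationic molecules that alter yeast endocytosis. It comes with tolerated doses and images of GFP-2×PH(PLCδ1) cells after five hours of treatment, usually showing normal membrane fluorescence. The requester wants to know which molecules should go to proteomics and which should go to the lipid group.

Do not assign a compound to proteomics because labeling looks normal. An active PIP2 binder can leave this probe in place for hours, probably because the probe shields the lipid. Retest with PIP2 partly lowered.

1. Prepare strains with galactose-inducible p110α, which converts PIP2 to PIP3. Use myristoylated enzyme for imaging, soluble enzyme for growth, and kinase-dead controls. CAAX-anchored enzyme depletes too severely to reveal further effects. For aminoglycosides, avoid kanMX, which can confer cross-resistance.

2. Grow reporter strains in raffinose, then add 2% galactose for five hours, with and without compound. Adjust induction until active enzyme alone gives intermediate labeling. This matters most, because the compound needs both a chance to compete and some signal to remove.

3. Score the percentage of membrane-labeled cells in all four groups. Count over 100 cells in each of at least three experiments, setting final numbers from a pilot in the active strain. Calculate untreated minus treated for each strain. Sequestration predicts a larger drop with active enzyme.

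4. Record membrane spots separately, since they suggest reorganization without establishing PIP2 specificity.

5. Spot dilutions of probe-free strains on glucose and galactose with a tolerated dose. Look for greater inhibition with soluble p110α than kinase-dead enzyme, and with PLC1 overexpression than empty vector. Compare within one medium, because galactose can increase toxicity. Calcofluor white or Congo red should show no such interaction, arguing against wall stress.

6. Test whether the compound reduces Ypk1 T662 phosphorylation induced by two hours of 2 µM myriocin. This provides indirect support through TORC2 signaling.

7. Send compounds with concordant positive results to the lipid group, who should measure total PIP2 to separate sequestration from depletion. Assign negatives to proteomics provisionally. The procedure rests on neomycin alone, so run it alongside, at 5 mg/mL for imaging and 2–5 mg/mL on plates.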